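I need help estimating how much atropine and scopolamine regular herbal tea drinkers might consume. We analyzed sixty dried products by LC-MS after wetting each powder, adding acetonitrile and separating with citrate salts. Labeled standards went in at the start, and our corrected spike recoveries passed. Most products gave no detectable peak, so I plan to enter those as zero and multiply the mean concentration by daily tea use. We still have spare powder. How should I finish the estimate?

Atropine and scopolamine are more than 99% protonated at the pH of citrate salts. Wetting the powder can markedly reduce their signal, probably by holding them in the aqueous layer, so some of your zeros may conceal contamination. Labeled standards correct a measurable peak but cannot restore one that has vanished.

Settle the extraction before calculating intake. Shake 2.5 g of spiked blank tea with 20 mL of acetonitrile alone for 30 minutes, add about 1.6 g of salts and finish normally. Prepare hydrated portions with the same acetonitrile volume. For each, divide the raw area by that of a blank spiked after extraction. This check matters because the evidence is modest and validation extends only to green tea.

Unless the comparison supports wetting, re-extract your spare powders dry and establish new detection limits. Check a naturally positive product against acidified aqueous methanol, since plant fragments may extract less easily than spikes.

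Then multiply concentration in µg/kg by daily tea use in kg and divide by body weight, stating that this assumes complete transfer into the drink. Report a range, with nondetects set first to zero and then to the detection limit.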